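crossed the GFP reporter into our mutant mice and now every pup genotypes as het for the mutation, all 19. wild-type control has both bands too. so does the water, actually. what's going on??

Your PCR is almost certainly contaminated, most likely with product from earlier genotyping. With both bands in the water, none of the 19 calls count, so keep all the pups until you've rerun them.

The likely sources, in order, are:

1. Old product or het DNA got into a shared reagent. Replace the water, master mix and working primers together.
2. Your pipettes or bench carry product, especially if you load gels with the same set. Clean with 10% bleach, rinse, and set up elsewhere with filter tips and pipettes that never touch finished PCRs.
3. Sample spilled between gel lanes. This is only plausible if the control bands are faint, and rerunning leftover product with empty lanes between samples settles it.

First run just two waters, a known wild type and a known het with the fresh reagents, plus a blank of your lysis buffer. If those behave, repeat the pups. If only the lysis blank or wild type shows unexpected bands, the preps are suspect, so take new ear punches into fresh buffer. If the water is still positive, reorder the primers, and use a genotyping service if weaning can't wait.

Also check whether your mutant primers target neo or another cassette the reporter carries, since that would make GFP pups look het even in a clean PCR.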